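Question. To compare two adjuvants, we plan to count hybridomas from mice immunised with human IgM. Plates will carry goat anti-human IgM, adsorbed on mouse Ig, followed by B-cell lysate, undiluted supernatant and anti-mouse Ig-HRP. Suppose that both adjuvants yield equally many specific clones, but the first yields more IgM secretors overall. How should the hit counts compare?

Model answer. The samples contain another species' version of the molecule that the plate is built to catch. A trap for one protein may also hold its relatives, and a broad detector reports them however they got there.

Here the relative is mouse IgM, probably recognised through shared μ-chain epitopes that a mostly IgG adsorbent lacks. If this serum lot cross-reacts, the first adjuvant will give more hits and be wrongly judged better.

Anti-human IgM can bind mouse IgM even after adsorption, so a strong well may show only IgM secretion. Test the lot with irrelevant mouse IgM, with and without lysate. Screen in parallel with protein G-HRP, which ignores IgM, coating those plates with F(ab')2 because protein G binds intact goat IgG. Compare the adjuvants on isotyped, lysate-dependent IgG hits, and count IgM binders separately on directly coated antigen.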